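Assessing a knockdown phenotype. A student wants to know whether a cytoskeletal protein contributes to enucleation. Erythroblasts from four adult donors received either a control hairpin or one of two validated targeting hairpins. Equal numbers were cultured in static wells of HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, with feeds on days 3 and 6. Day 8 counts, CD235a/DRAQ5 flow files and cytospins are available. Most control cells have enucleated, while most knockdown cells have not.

Poor enucleation can be misattributed to cells when they are differentiated in a base such as IMDM, which can limit the day 8 rate even with added plasma. These cultures are already in human plasma-like medium with sufficient supplements, and the controls enucleate well. The ordinary paired comparison with controls is therefore appropriate, and it proceeds as follows.

1. Gate every flow file in the same way, removing debris, doublets and dead cells. Use staining controls to place the CD235a and DRAQ5 boundaries.
2. Record the proportion of cells that are CD235a-positive and DRAQ5-negative. Keep extruded nuclei out of the denominator, since including them lowers the apparent enucleated fraction.
3. Examine the cytospins with their labels concealed. Confirm that the morphology agrees with the flow results, and note the maturity of the cells that retain a nucleus.
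4. Obtain the viable count for each well, excluding free nuclei, which measure less than about 7 µm.
5. Calculate reticulocyte yield as viable count × enucleated fraction ÷ number seeded. This captures cell losses that a percentage would hide.
6. Average any replicate wells, then compare each hairpin with the control from the same donor. Report the mean paired difference and its confidence interval for both fraction and yield. The sample size is four, the number of donors.
7. Check that the two hairpins agree. An effect confined to one may be off-target or may reflect unequal knockdown.

A consistent reduction with both hairpins supports a role for the protein in producing reticulocytes. If viable counts are preserved and late erythroblasts accumulate, the defect probably lies near nuclear extrusion. If counts fall or immature forms predominate, impaired survival or earlier maturation may explain it. State the medium and harvest day with the conclusion, and remember that a single time point cannot distinguish a delay from a permanent block.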